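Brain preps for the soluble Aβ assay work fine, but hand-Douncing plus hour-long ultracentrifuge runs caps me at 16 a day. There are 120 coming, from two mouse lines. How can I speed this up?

I'd replace the Dounce with a bead mill and move the spin to small tubes in a high-capacity ultracentrifuge rotor, after checking the new method against your current one. About 40 a day is realistic if you can get the rotor space.

Start with 5 to 10 volumes of your usual cold buffer, keeping your present ratio, in 2 mL tubes with 1.4 mm ceramic beads. Try two 15 to 20 second bursts at about 4 m/s, with a minute or two on ice between. Clear the beads and debris for 5 minutes at 4 °C, then ultracentrifuge as usual. Homogenise the next batch during each spin.

Depending on your equipment and analyte, there are good alternatives:

- A motor-driven Teflon and glass homogeniser with several spare vessels stays closest to your method. I'd choose it if you measure aggregates, since beads can fragment plaques and inflate the soluble signal.
- A benchtop ultracentrifuge can often give equivalent clearing in 20 to 30 minutes. Scale the time by the ratio of the rotors' k-factors.
- A refrigerated microfuge at about 20,000 g for 30 minutes takes 24 or more tubes, but it leaves large aggregates suspended, probably including fragments of diffuse plaques. In aged mice, a line with diffuse deposits can then give more aggregate signal than one with dense plaques, yet less after 100,000 g. Keep the ultracentrifuge if you're comparing aggregates between lines. The microfuge may suffice for total soluble Aβ, but first assay supernatants from both lines with and without a further 100,000 g spin.

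To validate, take six to eight spare brains covering both lines and a range of pathology. Mince and split each, then compare old and new methods on one plate. Look for the same ranking and a steady ratio, ideally within about 20%, across both lines, since their plaques may break up differently. If it fails, keep the Dounce and add a second person and more spins. Even your current pace is only eight working days, so cap the optimisation at two.

Use one method for all 120, with lines and groups balanced across days. Weigh tissue and label tubes beforehand, freeze single-use aliquots at −80 °C, and keep the pellets for insoluble Aβ.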